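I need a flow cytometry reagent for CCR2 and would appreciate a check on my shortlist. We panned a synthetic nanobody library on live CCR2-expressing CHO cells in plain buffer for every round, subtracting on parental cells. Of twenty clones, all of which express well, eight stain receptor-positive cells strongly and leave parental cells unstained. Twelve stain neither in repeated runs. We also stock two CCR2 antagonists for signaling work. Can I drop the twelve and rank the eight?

Yes, go ahead. Negative clones need restaining with ligands when they were selected against detergent-purified receptor, because some then recognize cells only with a drug bound, often the purification drug. Yours were selected on live cells in plain buffer, so there was no purification ligand or detergent, and your stain matches the selection conditions.

Set the twelve aside. Titrate the eight on intact cells at 4°C, subtract parental-cell background, and fit their binding curves. Choose the clone with the best combination of apparent affinity, brightness, and low background.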